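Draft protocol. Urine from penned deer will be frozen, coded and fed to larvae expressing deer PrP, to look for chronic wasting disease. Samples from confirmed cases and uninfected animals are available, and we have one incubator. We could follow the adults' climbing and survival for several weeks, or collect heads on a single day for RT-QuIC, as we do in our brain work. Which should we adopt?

Comments. The second option carries a detection method over to a new kind of specimen. Whenever that is done, the target may be scarcer or behave differently, and a negative may reflect only the method's limits. If urine differs from brain in this way, shedding deer would be recorded as clean.

Blood gives grounds for that suspicion. Infected brain causes both seeding and illness in these flies, but infected blood causes faster climbing decline and earlier death with no detectable seeding. The reason is uncertain. Even with brain, illness persists at doses roughly 10,000-fold below the seeding limit. Urine need not behave like blood, so start with the first option and establish whether it works.

1. Feed known infected urine, uninfected urine and buffer to PrP and non-PrP larvae with the same driver. Match collection and storage, and don't substitute brain-spiked urine.
2. Follow climbing in three vials of 15 age-matched, mated females per condition, fitting one slope per vial. Count deaths three times weekly.
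3. Test heads from spare vials by RT-QuIC. If urine resembles blood, infected samples should accelerate decline only in PrP flies, while seeding stays undetectable.
4. If the phenotype separates known donors, fix a calling rule and check it on a blinded panel. Don't let negative seeding cancel a call.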